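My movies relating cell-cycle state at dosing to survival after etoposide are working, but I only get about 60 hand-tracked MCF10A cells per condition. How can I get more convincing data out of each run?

Automate the tracking, since your existing movies probably contain several times more usable cells than you can follow by hand.

1. Segment nuclei with StarDist or Cellpose and link them in TrackMate, validating against your hand tracks. If you lack a nuclear marker, add H2B in a spare color. Review deaths manually, because dropping lost tracks inflates survival.
2. Image more fields at 10x, every 10 to 15 minutes, aiming for 500 or more cells per condition. Seed sparsely, since MCF10A cells move quickly and arrest when crowded.
3. Record about 24 hours before dosing, so time since mitosis gives you a continuous measure of cycle position.
4. Keep reading cell state after dosing, ideally with a CDK2 reporter. Stress can push cycling cells into quiescence, and their better survival can mask protection, so compare already quiescent, converting and persistently cycling lineages too. Since converting takes time, also classify living cells at a fixed time and compare only later survival.
5. Use a dose that kills or permanently arrests about half the cells, then wash out and follow for five to seven days. Score death, arrest and renewed division separately, because etoposide often leaves these cells alive but senescent.
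6. Run at least three independent experiments with imaged vehicle controls, and show the effect for each. Sister cells are correlated, so account for lineage as well as run.

If automated tracking struggles, classify cells at dosing and hand-track equal numbers, chosen at random, from each state. That puts your effort into the rare groups. Sorting by phase and counting colonies after treatment would also give you independent confirmation of whether starting state matters.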